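Four hours after stimulation, I read, cells with a sensitive T cell receptor carry more of the activation marker CD69 than cells with a weak one. By morning they can look identical, because the marker nears its limit and the laggard catches up. What I take from this is that a final value needn't preserve the history behind it.

Now for my own job.

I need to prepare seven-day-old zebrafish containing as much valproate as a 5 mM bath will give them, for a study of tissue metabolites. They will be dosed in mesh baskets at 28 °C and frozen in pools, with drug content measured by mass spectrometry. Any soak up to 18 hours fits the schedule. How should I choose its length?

I am picking a stopping point on a curve I haven't seen, and processes that continue while I wait may cancel an early gain. My soak corresponds to the stimulation, and drug content to CD69. But the match is imperfect. CD69 merely levels off, whereas an animal with a liver and kidneys might lose drug. Choosing the longest soak could give me poorly loaded larvae that I believed were fully loaded, so I need samples on both sides of any peak.

Valproate can indeed decline during continuous immersion, running roughly 1 : 3 : 1 at five minutes, one hour and 18 hours. Even the middle value is only about 2.5% of the bath. Metabolism is an unproven explanation, and other labs' findings are inconsistent, so I'll pilot those times plus three and eight hours, with six larvae per pool on three days. I'll calibrate for 5–500 µM in tissue and choose the soak giving the highest level in healthy larvae.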